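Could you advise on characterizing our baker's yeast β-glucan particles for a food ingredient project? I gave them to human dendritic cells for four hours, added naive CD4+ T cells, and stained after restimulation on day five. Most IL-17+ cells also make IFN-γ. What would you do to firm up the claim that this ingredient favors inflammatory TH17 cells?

Most people would recruit more donors, but each would share the same timing bias. At four hours, dectin-1 signaling has probably not yet yielded the active TGF-β that restrains IFN-γ, and five days together won't compensate.

Split each donor's dendritic cells into unstimulated, 4 h and 48 h priming groups. Supplement half the 4 h co-cultures with 20 ng/ml active TGF-β1. If waiting and supplementing both sharply reduce the IFN-γ+ share of IL-17+ cells, drop the claim. Your particles may act at a different pace from curdlan, so follow TGF-β activation with reporter cells.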